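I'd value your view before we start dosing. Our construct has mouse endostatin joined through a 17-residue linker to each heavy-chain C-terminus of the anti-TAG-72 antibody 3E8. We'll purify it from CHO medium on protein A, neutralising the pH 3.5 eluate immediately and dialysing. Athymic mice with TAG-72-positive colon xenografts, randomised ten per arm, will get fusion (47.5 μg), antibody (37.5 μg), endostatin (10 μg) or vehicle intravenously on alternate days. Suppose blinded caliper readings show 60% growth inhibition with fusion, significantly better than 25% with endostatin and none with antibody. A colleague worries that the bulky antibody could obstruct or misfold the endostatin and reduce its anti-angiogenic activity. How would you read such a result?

The first thing I'd check is whether the doses match. Taking roughly 150 kDa for antibody and 20 kDa for endostatin, 47.5 μg of fusion supplies 0.25 nmol of antibody and 0.5 nmol of endostatin, the same as your single-agent arms.

Obstruction or misfolding is possible, though a 17-residue linker at the C-terminus should give endostatin room to fold. More importantly, either would weaken the fusion, so neither explains it outperforming free endostatin. If the attached endostatin were dead, you'd expect the fusion to resemble antibody alone, which did nothing. Partial loss of activity could be masked by better exposure, but the benefit would still be real.

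The other risk is crediting that benefit entirely to TAG-72 targeting. Free endostatin clears within hours, while the fusion's size and Fc should keep it circulating longer. With alternate-day dosing, that could account for much of the gap, though it affects only the explanation for the advantage.

I'd read 60% versus 25% as good evidence that the fusion retains useful activity and inhibits these tumours better than either component at matched doses. Go ahead as planned. You'd need a non-binding antibody fusion only if you want to claim that targeting is responsible.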